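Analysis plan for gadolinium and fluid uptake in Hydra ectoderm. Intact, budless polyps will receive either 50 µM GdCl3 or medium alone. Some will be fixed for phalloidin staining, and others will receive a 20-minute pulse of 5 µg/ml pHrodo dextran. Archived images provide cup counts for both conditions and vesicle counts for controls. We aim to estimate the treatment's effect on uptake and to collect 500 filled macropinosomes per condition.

The primary outcome will be dextran-filled vesicles retained after washing, per animal, in a fixed area. Cups will be reported separately and will not inform sample size. Their abundance reflects lifetime as well as initiation, and gadolinium can markedly enrich them without a detectable rise in filled vesicles.

Each arm will receive 500 divided by the control vesicle yield per animal, rounded up. The treated allocation will shrink only if a dextran pilot demonstrates a gain. That pilot will include at least three independent preparations of about ten animals per condition.

Both arms will be pulsed in parallel, washed, relaxed in 2% urethane and imaged immediately to limit toxicity. We will report the treated-to-control vesicle ratio with its confidence interval, nesting animals within preparations. Existing uptake evidence is limited and leaves room for a modest effect.

Yield will be reviewed after the first treated batch. If cups and vesicles disagree, we will film actin with dextran to score successful closure, and use pH-insensitive dextran to check whether impaired acidification hides vesicles.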